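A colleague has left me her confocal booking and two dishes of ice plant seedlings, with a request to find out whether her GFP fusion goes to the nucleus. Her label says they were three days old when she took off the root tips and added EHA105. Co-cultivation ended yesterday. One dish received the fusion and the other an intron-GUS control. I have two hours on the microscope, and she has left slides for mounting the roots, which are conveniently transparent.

I will mount cotyledons and search those first. Roots would be easier to image, but in these seedlings EHA105 expresses mostly in the cotyledons, and root expression is undetectable by GUS staining. Her cut helped more seedlings become transformed, which tells me nothing about where to point the objective. I could spend the whole booking on dark roots and wrongly report that the fusion fails.

I will start staining the control seedlings whole right now. What is known about this distribution is limited and comes from GUS, so her own batch is my best guide, even if the colour develops after my session.

Next I will rinse cotyledons from a dozen fusion seedlings and mount them in water. Some seedlings will be negative, and positive ones may have few expressing cells, so I will scan at low power before zooming in. Uninfected cotyledons will show me the autofluorescence, and a nuclear stain will let me judge localisation. If I find no GFP, I will examine the GUS seedlings before questioning her fusion.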